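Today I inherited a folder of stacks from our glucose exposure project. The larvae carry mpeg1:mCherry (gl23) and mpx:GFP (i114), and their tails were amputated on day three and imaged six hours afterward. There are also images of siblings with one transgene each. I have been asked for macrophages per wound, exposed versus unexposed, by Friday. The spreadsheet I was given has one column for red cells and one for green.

I should score the channels together and put every evenly red-and-green cell with the neutrophils. Since gl23 also marks a neutrophil subset, the existing red column would mix two cell types, and a glucose effect on neutrophils could pass for one on macrophages.

I need three columns: R for red alone, G for green alone and D for both. After setting thresholds and checking bleed-through on the siblings, I will step through each stack between the vascular loop and the cut. Two cells lying on top of each other get separate entries, and a green speck inside a red cell leaves it in R. My macrophage number is then R, and my neutrophil number is G + D.

Could I just subtract a percentage? D should be somewhere around a seventh of labeled cells here, but it is more like a fiftieth with the reporter colors reversed, and neither figure is widely replicated. Glucose might shift it too. I will calculate D/(R + G + D) for each condition, plus D/R to show how much the old column would overcount.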